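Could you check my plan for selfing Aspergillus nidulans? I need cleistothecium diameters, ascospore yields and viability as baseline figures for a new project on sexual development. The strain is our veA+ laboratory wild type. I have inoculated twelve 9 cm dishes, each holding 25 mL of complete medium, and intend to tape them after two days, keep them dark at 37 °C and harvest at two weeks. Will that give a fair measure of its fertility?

Your only strain is wild type, which fruits well whether or not its plates are sealed. Taping becomes misleading with mutants that respond abnormally to aeration. Strains lacking hmbB, for example, need deep, unsealed agar to make normal-sized cleistothecia. You have no such strain here, so go ahead with the plates and schedule you have.

1. Tape on day two and continue incubating in darkness at 37 °C.
2. At two weeks, pick at least ten mature cleistothecia from several plates. Roll them on clean agar to remove adhering Hülle cells and conidia.
3. Measure each one, crush it in a known volume of sterile water and count the ascospores in a haemocytometer. Multiply concentration by volume, allowing for dilution, to get the yield.
4. Spread a few hundred spores per plate and calculate percentage viability as 100 × colonies / ascospores plated.

Expect diameters of roughly 180–300 µm and 100,000 to a million spores per body, with about a third viable. Record the culture conditions and harvest age with your baseline.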